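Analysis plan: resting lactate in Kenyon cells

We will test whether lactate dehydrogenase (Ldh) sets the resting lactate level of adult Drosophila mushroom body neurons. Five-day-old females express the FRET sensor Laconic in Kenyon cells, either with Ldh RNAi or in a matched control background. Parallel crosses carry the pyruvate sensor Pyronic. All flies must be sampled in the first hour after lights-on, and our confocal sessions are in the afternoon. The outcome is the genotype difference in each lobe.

Fix the brains at collection time and image them that afternoon. Live imaging would limit each morning to a few brains and is unnecessary, because relative resting differences remain detectable after brief cold fixation.

We will dissect in PBS, keeping delays short and equal, and fix in ice-cold 4% paraformaldehyde for 35 minutes. After rinsing and mounting in one medium, we will excite at 458 nm, collect donor and acceptor emission, and remove background by linear unmixing. We will compare R = YFP/CFP between genotypes lobe by lobe, using one value per brain. Higher R means less metabolite.

Fresh brains bathed in 40 mM lactate or PBS alone will be processed identically. Lactate must lower Laconic R before we interpret any null result, and the shift and scatter will guide sample size.

We predict that knockdown will raise Laconic R and lower Pyronic R in γ lobes, leaving the Ldh-poor α lobes unchanged. This would suggest that resting γ neurons make lactate. Published support is limited, so we will report direction without estimating concentrations.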